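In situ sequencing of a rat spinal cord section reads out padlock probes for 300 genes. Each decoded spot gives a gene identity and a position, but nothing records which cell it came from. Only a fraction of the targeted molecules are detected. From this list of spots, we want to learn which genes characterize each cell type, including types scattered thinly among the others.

Lay down a grid, and let s be the amount of one cell type in a square. Model its marker g as a Poisson count with mean a(g)s. Two markers then have covariance a(g)a(h)Var(s), while each has its own counting variance a(g)E(s).

The ratio of shared to private variance is therefore a(g)Var(s)/E(s), which falls when squares cut cells into fragments. This probably explains why independent component analysis (ICA) on cell-sized squares can return individual genes as sources. Wider squares capture whole cells, and because contributions from different types add, ICA can still unmix them.

The symptom thus supplies the test. Grid at 10, 20, 30, 40, 60 and 90 µm, normalize, and fit about 100 components each time. Standardize the gene loadings within each component, and count those with |z| ≥ 3. Plot the shares of components with one such gene and with at most three. Work safely above the width where these climb steeply, while still resolving the anatomy you need. Expect roughly 40 µm, but let the plot decide, since detection efficiency probably shifts the limit.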